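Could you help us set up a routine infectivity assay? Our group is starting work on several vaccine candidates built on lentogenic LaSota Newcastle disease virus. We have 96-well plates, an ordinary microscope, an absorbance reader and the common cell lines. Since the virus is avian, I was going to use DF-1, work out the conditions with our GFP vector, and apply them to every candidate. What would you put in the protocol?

Begin with adherent Vero in serum-free VP-SFM. You need infection you can see, and DF-1 may stay visibly normal. HEK293 may offer only lone rounded cells, giving low titers. Develop the assay with each real candidate, because GFP virus can flatter an unsuitable line.

1. Dispense 15,000 cells per well in 100 µL of VP-SFM plus glutamine.
2. Next day, replace it with 100 µL of serial dilutions containing 1 µg/mL TPCK-trypsin. Match the trypsin in mocks.
3. Keep plates at 37°C. On days 4 and 7, mark aggregates or monolayer breakdown beyond the mock appearance.
4. Compute log10(TCID50/mL) = x + d(S − 0.5) + 1. The last completely positive dilution is 10⁻ˣ, d is the log10 step, and S sums positive fractions starting at that dilution.
5. To check your scoring, add 100 µL of Alamar blue diluted 1:10 in PBS. After four hours, read A570 minus A600. Infected wells read low, so place the cutoff below every mock.

This advice rests on few constructs, with cell and medium effects entangled. Compare combinations in triplicate, favoring early, clear damage, high titer and healthy mocks.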